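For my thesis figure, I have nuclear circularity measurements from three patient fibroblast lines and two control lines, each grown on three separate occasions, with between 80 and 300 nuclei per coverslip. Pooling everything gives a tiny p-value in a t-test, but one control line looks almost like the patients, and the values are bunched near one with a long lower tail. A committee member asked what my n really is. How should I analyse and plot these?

Your n for the disease comparison is three patients and two controls, assuming each line comes from a different donor. Repeat cultures and extra nuclei describe each line more precisely, but pooling treats them as extra people, hence the tiny p-value.

1. Summarise each line on each occasion by its median circularity, averaging any duplicate coverslips. This gives 15 values and copes with the skew and unequal counts.

2. Calculate the percentage of misshapen nuclei too, since the biology may lie in the tail. Use one cutoff, such as the fifth percentile of the controls weighted equally, and check that nearby cutoffs tell the same story.

3. Average the three occasions for each line and compare the five values with a t-test, reporting the difference and its 95% confidence interval. Logit-transform the medians first if they crowd against one. A mixed model with random effects for line, occasion and coverslip is useful if you need covariates, but won't rescue the power. Skip Mann-Whitney, which cannot give a two-sided p below 0.2 here.

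4. Draw a SuperPlot with one column per line, nuclei as faint points or a violin trimmed at one, three large symbols for the medians coloured by occasion, and a bar at their mean. Put percentage misshapen in a second panel.

Keep the awkward control. If it is low on only one occasion, inspect that coverslip's density, focus and segmentation. If it is consistently low, compare passage number and donor age, since ageing fibroblasts develop irregular nuclei. It may simply show how much healthy people vary.

Your legend could read, "n = 3 patient and 2 control lines, each cultured independently three times, with 80 to 300 nuclei per coverslip."

Expect a wide interval, and describe the overlap openly. If you have time for more work, two or three additional controls matched for age and passage will help far more than counting more nuclei.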